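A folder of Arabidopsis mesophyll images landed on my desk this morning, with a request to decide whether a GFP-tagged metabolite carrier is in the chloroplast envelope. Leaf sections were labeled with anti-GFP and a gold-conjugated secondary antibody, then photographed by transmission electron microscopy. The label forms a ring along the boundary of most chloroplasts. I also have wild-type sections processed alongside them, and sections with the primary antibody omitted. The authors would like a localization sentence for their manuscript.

A chloroplast ring can mislead when it is detected as green fluorescence, since the organelle's own emission can imitate envelope GFP. That calls for lifetime or spectral confirmation. These rings, however, consist of gold particles seen with electrons, so autofluorescence cannot contribute.

The usual analysis is all I need. I will count particles per unit length of envelope, tonoplast and plasma membrane in randomly chosen fields where those membranes are well separated, then compare with both controls. If specific labeling is enriched at the envelope, I will write that the fusion localizes there.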